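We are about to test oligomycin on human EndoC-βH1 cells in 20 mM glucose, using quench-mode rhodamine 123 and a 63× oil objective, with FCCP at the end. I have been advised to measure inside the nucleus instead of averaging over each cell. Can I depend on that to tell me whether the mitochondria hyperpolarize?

Use it, with controls. In INS-1E cells it removes a false hyperpolarization caused by oligomycin dimming the mitochondria, although that dimming is not established in your line.

Choose nuclear patches that are empty in a maximum projection of the mitochondrial movie, and measure them unfiltered, with background subtracted. Plot mitochondrial brightness too, to catch dimming. The patches must fall with glucose and rise with FCCP; otherwise, use calibrated TMRM. If oligomycin lowers both nuclear and whole-cell signals beyond vehicle, conclude that hyperpolarization is supported. If only the whole-cell signal drops, do not call it hyperpolarization.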